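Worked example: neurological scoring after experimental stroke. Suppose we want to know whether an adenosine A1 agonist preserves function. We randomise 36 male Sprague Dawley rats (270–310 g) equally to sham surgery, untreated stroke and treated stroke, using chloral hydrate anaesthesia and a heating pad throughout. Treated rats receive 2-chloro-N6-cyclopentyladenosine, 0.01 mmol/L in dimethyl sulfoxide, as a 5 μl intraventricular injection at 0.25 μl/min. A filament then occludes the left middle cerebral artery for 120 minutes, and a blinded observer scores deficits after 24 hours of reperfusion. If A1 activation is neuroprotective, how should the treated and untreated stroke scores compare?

Filament occlusion and deficit scoring were developed in young adult rats, and rely on vessels that fit the filament and on controlled temperature. These animals suit the method. Central A1 agonists can cause cooling and sedation, but the dose is only 50 pmol, the pad limits cooling during ischaemia, and sedation should have faded by scoring.

The comparison also assumes an inert vehicle, whereas dimethyl sulfoxide can protect or injure neurons. Five microlitres is roughly 20 mg/kg, well below the hundreds of milligrams per kilogram or more usually associated with systemic protection. Local exposure is higher, but infusion over 20 minutes into a few hundred microlitres of cerebrospinal fluid gives roughly 1–2%, falling as it diffuses and clears. Irritation near the cannula is plausible, but changing the outcome would require an effect across much of the arterial territory, which is unlikely. The same dilution leaves the agonist at roughly 100–200 nM, well above its nanomolar A1 affinity.

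Treated rats should therefore show milder deficits than untreated stroke rats, meaning lower scores on a Longa-type scale, while probably remaining worse than shams, which should score near zero. Giving the untreated group a matching vehicle injection would tighten the attribution without changing this prediction.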